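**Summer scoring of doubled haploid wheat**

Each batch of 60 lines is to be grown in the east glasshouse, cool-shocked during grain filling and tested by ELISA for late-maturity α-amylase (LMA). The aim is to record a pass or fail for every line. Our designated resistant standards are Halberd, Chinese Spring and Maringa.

1. Add Hartog, Janz and a susceptible semi-dwarf, because summer shocks can turn the designated standards positive. At one site, summer screens are also known to raise and rerank LMA relative to winter.

2. Assay every control shocked and unshocked in each batch, because outcomes differ between laboratories.

3. Require a high shocked susceptible reading, which confirms induction.

4. Keep standards that remain low. Exclude them if they rise, since an inflated cutoff could pass susceptible lines.

5. After exclusion, try a cutoff from shocked Hartog and Janz, accepting it only if both stay near their unshocked readings.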